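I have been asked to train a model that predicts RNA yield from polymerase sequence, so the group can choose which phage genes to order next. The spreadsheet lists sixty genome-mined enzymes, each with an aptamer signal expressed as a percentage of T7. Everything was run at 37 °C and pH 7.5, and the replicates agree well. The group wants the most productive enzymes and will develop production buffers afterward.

These labels could teach my model to reject good enzymes. Some phage polymerases peak narrowly around pH 6.5 and read roughly two- to sixfold low in T7 conditions. Adding only 7.0 could leave most of that error.

Before fitting, I'll request the whole panel and T7 in MES at 6.5 and HEPES at 7.5, read after dilution into one neutral dye buffer. Each label will be the enzyme's best blank-corrected signal divided by T7's best. Evidence for such peaks is sparse, so I'll check how many ranks actually move.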